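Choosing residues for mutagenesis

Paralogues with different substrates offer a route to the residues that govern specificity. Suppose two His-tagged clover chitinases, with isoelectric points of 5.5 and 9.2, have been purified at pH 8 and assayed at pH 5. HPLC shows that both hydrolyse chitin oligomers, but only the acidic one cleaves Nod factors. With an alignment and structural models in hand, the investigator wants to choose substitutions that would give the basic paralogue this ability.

First establish that there is an ability to add. A basic chitinase can digest oligomers yet appear inert towards Nod factors because of its preparation and assay. Mutations chosen from these data might therefore address a difference that does not exist.

Repurify the basic paralogue in cold phosphate buffer at pH 7.5. As soon as it elutes, add an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. Use it fresh, relying on a large dilution to reduce the imidazole without dialysis. Incubate 0.25 µg/mL enzyme with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, with 0.5% DMSO and 10 µg/mL BSA, for 12 hours at 37 °C. Look for acylated fragments absent from an empty-vector control.

If they appear, abandon the gain-of-function design and compare the paralogues' kinetics. If they do not, test pH 5, 6 and 7, more enzyme and other Nod factors, since these conditions have narrow support and may not suit every protein. Choose residues only once the difference survives those checks.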